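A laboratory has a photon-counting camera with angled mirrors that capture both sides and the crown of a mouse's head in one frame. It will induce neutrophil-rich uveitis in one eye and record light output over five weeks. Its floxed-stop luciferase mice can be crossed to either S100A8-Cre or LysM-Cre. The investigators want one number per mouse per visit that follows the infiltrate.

Light collected over an eye comes from both the infiltrate and the reporter-expressing tissue around it. Let S be infiltrate emission, B local background, H emission from the crown, and g a session factor covering influences such as luciferin delivery. With matched mirrors, approximately:

Inflamed = g(S + B)

Fellow = gB

Fur = gH

Dividing by baseline retains the change in g, so general brightening resembles disease. Subtracting the fellow eye removes B, and dividing by fur removes g:

D = (Inflamed − Fellow) / Fur = S/H

Subtraction leaves the noise behind, however. Repeat exposures differ by up to about a fifth, so S must be substantial relative to B. The driver sets both, and cell specificity guarantees nothing about their ratio.

Choose LysM-Cre. S100A8-Cre can give no dependable contrast in living mice even when neutrophils dominate, possibly because skin also glows. Evidence for this ranking is limited, so verify in intact pilot animals that D, averaged over three or four exposures, exceeds baseline and sham values. Use flow cytometry to check timing and neutrophil share, since LysM labels myeloid cells broadly.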